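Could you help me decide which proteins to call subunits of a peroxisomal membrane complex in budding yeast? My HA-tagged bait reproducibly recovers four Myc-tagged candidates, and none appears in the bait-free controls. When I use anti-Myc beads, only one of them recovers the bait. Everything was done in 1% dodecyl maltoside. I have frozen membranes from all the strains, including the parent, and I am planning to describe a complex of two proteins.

Keep all four in contention. One-way recovery is compatible with full membership, so your three negatives settle nothing.

First, extract those membranes mildly and run native PAGE, probing for HA and Myc. You need a sharp band of intact bait complex to proceed. Load the parent on both blots, as a cross-reacting anti-HA band can mimic a large assembly.

Next, if a candidate is missing from the bait's position, follow both proteins at 1%, 0.3%, 0.08% and 0.04% detergent. Your present concentration could dislodge a subunit without breaking up the others. Findings differ among labs, so only your own dilutions will show whether that happens here. Tag the opposite end only if they fail.

Then name as subunits those that consistently co-migrate, since you already have specific precipitation in one direction. Describe any that never co-migrate as associated, without ruling them out.

For a borderline case, deplete an established subunit and look for a weaker candidate signal on both native and denaturing blots. Its total level may hold steady even when it leaves the complex.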